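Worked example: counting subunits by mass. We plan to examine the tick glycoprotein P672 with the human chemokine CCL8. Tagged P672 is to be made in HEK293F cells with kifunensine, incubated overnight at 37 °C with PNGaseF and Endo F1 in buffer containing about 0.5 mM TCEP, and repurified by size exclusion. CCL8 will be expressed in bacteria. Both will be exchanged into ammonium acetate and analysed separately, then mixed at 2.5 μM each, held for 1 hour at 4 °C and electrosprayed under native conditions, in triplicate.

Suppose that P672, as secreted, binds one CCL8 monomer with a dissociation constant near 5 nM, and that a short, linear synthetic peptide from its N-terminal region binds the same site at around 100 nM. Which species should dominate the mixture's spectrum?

Could removing the glycans, or reducing disulfides with TCEP, weaken binding enough to lose the complex? With both proteins at 2.5 μM, a dissociation constant of 5 nM gives about 96% bound, and affinity would have to fall roughly 250-fold to leave only half bound. The synthetic peptide has neither glycans nor the folded core, yet binds at around 100 nM. Even if treated P672 did no better than that, about 82% would be bound, so the treatment should not change the outcome.

The dominant species should be the 1:1 P672–CCL8 complex, at the sum of the two separately measured masses, with smaller signals from the free proteins.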